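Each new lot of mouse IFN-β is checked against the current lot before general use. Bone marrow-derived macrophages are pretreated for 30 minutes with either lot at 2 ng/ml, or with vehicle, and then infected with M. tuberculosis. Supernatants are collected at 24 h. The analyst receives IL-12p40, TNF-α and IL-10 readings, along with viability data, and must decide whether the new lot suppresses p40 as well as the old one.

A hurried sign-off could blame the new lot for a difference between cell preparations, so compare lots within each run. The ordinary percentage-inhibition calculation is otherwise all that this check requires.

1. Confirm the schedule on the plate record. IFN-β given 8–12 h before infection can raise p40 and TNF-α despite increasing IL-10, which would make an active lot appear to fail. Evidence for that reversal is narrow, and anyone adopting a long lead should compare it with addition at infection. Our 30 minutes lies within the 0–2 h window where suppression is expected, so proceed without extra time points.
2. Check that readings fall within the standard curves and that viability is similar across conditions. Cell loss can resemble cytokine suppression.
3. Average technical replicates, then calculate inhibition for each lot as 100 × (1 − treated p40 / vehicle p40). Use infected vehicle wells from the same preparation, because baseline output varies.
4. Verify that the current lot worked. Expect it to remove roughly half or more of the p40. If it shows no suppression, troubleshoot the run before judging its replacement.
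5. Look for lower TNF-α and higher IL-10 with both lots. These changes support the usual response to IFN-β near infection, although IL-10 alone cannot replace the p40 measurement.
6. Repeat with independent cell preparations and calculate the paired difference in inhibition between lots. Accept the new lot if the confidence interval lies within the tolerance set beforehand. Replicate wells alone do not capture variation between runs.
7. Record the dose and the 30-minute interval with the decision, because the result applies to those conditions. It does not predict long pretreatment or the behavior of receptor-deficient cells, which also make less p40 and TNF-α when no IFN-γ is added.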